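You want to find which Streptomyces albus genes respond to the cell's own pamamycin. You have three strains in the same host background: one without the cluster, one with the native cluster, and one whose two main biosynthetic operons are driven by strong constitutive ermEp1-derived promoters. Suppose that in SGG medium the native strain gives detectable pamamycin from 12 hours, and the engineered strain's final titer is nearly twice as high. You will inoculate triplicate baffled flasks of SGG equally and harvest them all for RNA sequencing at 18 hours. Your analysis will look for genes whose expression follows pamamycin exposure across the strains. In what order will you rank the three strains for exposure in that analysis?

We can place the strain without the cluster straight away, because it makes no pamamycin. It is tempting to put the engineered strain at the top, but its advantage is in final titer, and the RNA will reflect what the cells have encountered by 18 hours. A final yield can double through an earlier start, a faster rate or a longer production period, and those imply different early rankings.

Constitutive promoters do argue for an early start. Yet the native cluster is already producing at 12 hours, so there is no long silent period for them to bypass. Transcribing the two operons also does not guarantee product, which depends on acyl-CoA precursors and the remaining cluster functions. The native strain could be level or ahead at 18 hours and be overtaken later, when its own expression declines. Equal inocula will not settle this either, since early expression of a large pathway could slow the engineered strain's growth.

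Would a mistake matter much? With only three levels, swapping the top two makes a true dose response look like a rise followed by a fall, and favors genes that track the promoter replacement instead. Triplicates would simply reproduce that error. Moving the harvest later might secure the expected order, but would add stationary-phase differences and change the experiment.

Fortunately, the flasks we harvest contain the information we need. Pamamycin is hydrophobic and much of it can stay with the mycelium, so supernatant alone could mislead us. An extract of whole broth, measured by LC-MS, captures both pools without extra cultures.

We will rank the cluster-free strain lowest and order the two producers by pamamycin measured in whole broth from each flask at the 18-hour harvest, treating indistinguishable levels as tied. A reversal of the final-titer order is only a risk, but we cannot confidently say which producer leads that early.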